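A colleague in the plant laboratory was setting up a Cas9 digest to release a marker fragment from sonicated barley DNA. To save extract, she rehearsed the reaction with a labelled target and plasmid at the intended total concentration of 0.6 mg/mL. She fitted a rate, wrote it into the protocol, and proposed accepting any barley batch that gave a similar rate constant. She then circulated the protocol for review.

This acceptance test could pass a failed digest. Fragmented genomic DNA can leave wild-type Cas9's fast rate constant near its plasmid value while drastically shrinking the amount cut. A PAM-relaxed enzyme may give no visible product at all. Matching mass therefore does not validate the rehearsal.

She should test barley and plasmid independently across 0 to 0.6 mg/mL, take early and late samples, and fit plateau and rate without rescaling to the endpoint. Acceptance should depend on both. The evidence comes from salmon DNA, so her titration must establish the effect in barley.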